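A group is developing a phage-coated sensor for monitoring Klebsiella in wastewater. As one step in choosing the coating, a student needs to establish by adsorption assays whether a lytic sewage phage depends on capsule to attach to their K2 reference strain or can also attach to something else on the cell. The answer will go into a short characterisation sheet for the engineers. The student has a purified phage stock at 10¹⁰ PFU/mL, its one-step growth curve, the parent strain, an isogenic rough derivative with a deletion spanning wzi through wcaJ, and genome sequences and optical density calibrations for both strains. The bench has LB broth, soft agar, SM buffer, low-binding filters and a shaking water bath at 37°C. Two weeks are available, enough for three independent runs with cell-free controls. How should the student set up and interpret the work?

Removing wzi through wcaJ should abolish capsule production, so residual capsule is an unlikely source of confusion. The O-antigen genes lie outside that interval, and the available genomes will show whether "rough" means anything beyond capsule loss. Progeny phage could conceal adsorption, but the growth curve identifies a safe sampling window. The separate optical density calibrations take care of the capsule's effect on cell counts.

The greater risk is mistaking slow attachment for none. With a plausible rate constant of 2 × 10⁻⁹ mL/min and the customary 10⁸ cells/mL, the parent would remove nearly 90% of the phage in ten minutes. A second receptor working twenty times more slowly would remove only 10%, about the size of plaque-counting error. At 10⁹ cells/mL, that same receptor would remove over 60%. The true rates are unknown, but cell density could evidently decide the conclusion. Dilution matters too, because diluting a hundredfold before separation can release reversibly bound phage, whose attachment could still affect a sensor.

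The student should therefore concentrate exponential cultures of both strains to 10⁹ cells/mL in warm LB and filter samples without diluting them first. Phage can be added at about 10⁶ PFU/mL, with shaking at 37°C and small samples taken at roughly 1, 3, 5 and 10 minutes, ending within the latent period. All filtrates, including the cell-free controls, should be titred on the parent, and rate constants calculated for each of the three runs, as a lower bound if the parent adsorbs too quickly to follow. Reproducible depletion by the mutant means the phage can attach to something else, although capsule may hide that target on wild cells. Strong depletion by the parent, with mutant losses reliably below 20% at ten minutes, supports the entry "attachment is capsule-dependent in this K2 strain, with any capsule-independent adsorption below about 2 × 10⁻¹¹ mL/min in LB at 37°C."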